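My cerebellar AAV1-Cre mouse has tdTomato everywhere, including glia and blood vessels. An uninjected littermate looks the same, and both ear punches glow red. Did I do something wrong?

Your injection is almost certainly not to blame. Red ear punches and an identical uninjected littermate point to a reporter that was already recombined. Assuming this is Ai14 or a similar line, the likeliest cause is that the stop cassette was deleted in the germline of a parent or earlier ancestor carrying Cre. That allele then expresses tdTomato throughout the body, even in pups that inherit no Cre.

The other possibilities are an unnoticed Cre allele acting in the early embryo, or a colony mix-up with a constitutively red line such as mTmG, which gives membrane fluorescence rather than filled cells.

The quickest check is to look at ear punches from both parents beside a wild-type sample. A red parent suggests an inherited recombined allele or the wrong line. If neither is red, look for a parent carrying Cre, since recombination can occur in sperm or eggs, or through maternal Cre in the zygote. Then genotype the parents and pups for Cre and for the intact versus deleted stop cassette. Routine Ai14 genotyping generally cannot distinguish those two, so request that assay specifically.

The deletion is permanent, so retire the breeders producing red pups and rebuild from nonfluorescent, Cre-negative reporter carriers, or order fresh stock if the pedigree is uncertain. Keep that colony separate from Cre crosses, and check every ear punch for fluorescence before surgery. Section one uninjected animal from the new stock, which should show little or no labeling.

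This brain cannot give you a tdTomato tracing result, although Cre immunostaining may still confirm your injection placement. To keep working meanwhile, inject AAV1-Cre into wild-type mice and put a Cre-dependent reporter AAV in the downstream target.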